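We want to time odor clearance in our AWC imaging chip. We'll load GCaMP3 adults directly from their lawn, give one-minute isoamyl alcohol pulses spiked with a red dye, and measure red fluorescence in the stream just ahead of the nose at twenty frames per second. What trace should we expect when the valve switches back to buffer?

Going directly from lawn to chip gives one pause, since an animal's recent circumstances can govern its response well into a recording. Just-fed adults can show a flat AWC calcium trace after odor removal, where starved ones show a rise. The reason is unknown and experience differs among labs, so anyone measuring that rise should check both states.

For feeding to affect an answer, though, the measured signal has to depend on the animal's physiology. Yours comes from dye outside the worm, which washes away whether AWC responds or not.

Load as planned. With a working valve, expect a short delay followed by a steep fall from the red plateau to background. Report the delay and the time taken to fall from 90% to 10%.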